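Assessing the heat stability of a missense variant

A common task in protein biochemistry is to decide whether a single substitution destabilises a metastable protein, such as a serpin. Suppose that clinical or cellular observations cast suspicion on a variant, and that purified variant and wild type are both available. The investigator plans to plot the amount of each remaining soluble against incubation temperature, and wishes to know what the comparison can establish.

Such curves arise because heated protein aggregates and is removed by centrifugation. The loss depends on the medium as well as the protein, so agreement in dilute buffer must be reported for that condition alone. A variant can match wild type there yet be less stable in 30% Ficoll. This behaviour is known in a yeast-expressed C1-inhibitor variant that gains a cysteine, and must be tested for in other proteins. Crowding is one possible cause, and Ficoll's chemistry is another.

Prepare both proteins at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol, with and without 30% Ficoll. Incubate for two hours at several temperatures, centrifuge at 10,000 × g for 20 minutes, and measure soluble antigen by ELISA relative to matched 4 °C samples. Equalising Ficoll before centrifugation is worth trying, as it retards sedimentation and may affect detection. Confirm any Ficoll-only difference by native PAGE.

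Buffer alone suffices for questions about storage in that buffer, or for demonstrating a defect already obvious there. Otherwise, when independent evidence suggests a defect, use both media.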